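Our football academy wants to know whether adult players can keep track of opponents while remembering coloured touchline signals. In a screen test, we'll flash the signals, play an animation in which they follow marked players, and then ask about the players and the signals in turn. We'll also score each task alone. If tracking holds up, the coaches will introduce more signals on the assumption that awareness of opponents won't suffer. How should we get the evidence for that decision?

Build a version that introduces signals and marked players together, shows both probes together, and only then asks one random question. With discs and colours, this reveals costs in both tasks, whereas tracking during a memory delay often appears unharmed. Your animation could give the same false reassurance.

Whether this carries over to football is unknown, so pilot both versions against single-task baselines, matching target number, exposure and the single question. Use whichever reveals a tracking cost. If neither does, exclude ceiling scores and add trials before advising the coaches to introduce more signals.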